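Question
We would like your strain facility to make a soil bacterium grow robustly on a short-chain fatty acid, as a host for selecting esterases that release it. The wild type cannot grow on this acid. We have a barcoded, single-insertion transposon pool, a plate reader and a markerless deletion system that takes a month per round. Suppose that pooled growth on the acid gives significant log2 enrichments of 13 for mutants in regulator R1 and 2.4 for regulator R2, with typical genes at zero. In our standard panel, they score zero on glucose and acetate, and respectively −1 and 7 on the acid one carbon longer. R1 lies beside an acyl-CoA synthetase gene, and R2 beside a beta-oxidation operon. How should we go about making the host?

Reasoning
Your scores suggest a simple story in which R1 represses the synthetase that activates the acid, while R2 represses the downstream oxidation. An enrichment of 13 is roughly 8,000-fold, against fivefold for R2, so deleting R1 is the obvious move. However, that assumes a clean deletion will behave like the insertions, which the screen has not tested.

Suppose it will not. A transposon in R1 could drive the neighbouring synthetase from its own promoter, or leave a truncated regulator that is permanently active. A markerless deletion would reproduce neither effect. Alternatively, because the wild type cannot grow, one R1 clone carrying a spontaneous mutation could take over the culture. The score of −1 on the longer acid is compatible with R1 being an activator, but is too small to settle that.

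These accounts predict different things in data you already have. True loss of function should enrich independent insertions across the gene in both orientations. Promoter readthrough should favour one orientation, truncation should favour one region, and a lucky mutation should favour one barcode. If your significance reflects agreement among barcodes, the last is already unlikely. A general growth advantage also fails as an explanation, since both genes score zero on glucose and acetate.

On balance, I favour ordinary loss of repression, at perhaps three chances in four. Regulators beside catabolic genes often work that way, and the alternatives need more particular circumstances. But would a faithful copy of the R1 mutant grow robustly? Its score is relative to a population that cannot grow, so even a feeble grower could become enormously enriched. The 13 identifies the best single change without showing that it is enough.

R2's small score needs the same care. Its 7 on the longer acid, its zeros on the controls and its neighbouring operon all suggest a repressor of beta-oxidation. Every R2 mutant in the pool still has R1, so extra oxidation capacity would help little while activation stays restricted. Equally, every R1 mutant still has R2 restraining the next steps. Those roles are inferred, but they give good reason to expect the combination to beat either change, and a single-insertion pool never tests it. An R2 deletion could do nothing alone and still be needed.

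I would therefore build the R1 deletion, the R2 deletion and the double in the first round, since waiting for the singles risks another month. Beforehand, spend an afternoon confirming that R1 insertions are enriched across positions and orientations, which addresses the transposon artefacts. Then compare all three with wild type in replicated growth curves on both acids, choosing by lag, rate and final density. I expect the double to be your host, but would keep a single that performs equally well.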